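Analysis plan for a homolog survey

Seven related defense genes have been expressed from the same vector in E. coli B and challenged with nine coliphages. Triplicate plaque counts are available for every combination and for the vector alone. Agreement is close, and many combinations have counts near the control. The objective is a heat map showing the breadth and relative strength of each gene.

The near-control counts are ambiguous despite their precision, because plaques can persist when progeny yield falls. Before ranking, we will therefore measure liquid replication for all 63 combinations in biological triplicate.

Growth-matched cultures will receive 0.001 phage per cell and be sampled after hundredfold control amplification, before saturation. Cell-free samples will be titered on one undefended strain. With R defined as final over input titer, we will map log10(control R / defense R), ranking within phages. Plating will appear alongside, as liquid's greater sensitivity is established for only one defense family.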